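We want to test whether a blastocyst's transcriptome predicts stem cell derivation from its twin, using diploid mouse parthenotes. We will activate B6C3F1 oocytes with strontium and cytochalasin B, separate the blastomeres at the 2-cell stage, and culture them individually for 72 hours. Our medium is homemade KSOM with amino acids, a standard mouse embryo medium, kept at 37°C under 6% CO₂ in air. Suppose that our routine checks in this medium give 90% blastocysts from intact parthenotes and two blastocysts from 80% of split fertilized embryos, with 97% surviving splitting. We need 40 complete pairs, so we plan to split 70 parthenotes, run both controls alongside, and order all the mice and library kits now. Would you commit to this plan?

Your arithmetic looks comfortable at first. Seventy embryos, with 97% surviving and 80% giving two blastocysts, yield about 54 pairs. Charging each twin a further 10% loss for being a parthenote leaves about 44. But both estimates assume that splitting and parthenogenesis impose independent costs, and neither routine check contains a split parthenote.

Could the combination be much worse? Mechanical damage seems an unlikely cause, given your survival rate, and haploidy should be largely prevented by cytochalasin B. A generally bad batch of medium would have shown up in your checks. What those checks cannot reveal is how much reserve the embryos have left.

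From general knowledge of mouse embryos, parthenotes often make blastocysts with fewer cells and more cell death than fertilized embryos. Your gas also contains nearly atmospheric oxygen, well above that in the oviduct, which tends to reduce cell numbers further, and individual culture removes support from neighbours. An intact parthenote could absorb those costs and still cavitate, as could a fertilized half embryo. A half parthenote must cavitate on roughly the same schedule with half the material, and could fall below the threshold. Both controls would then look excellent while the experimental group failed.

In your favour, hybrid oocytes are usually robust and KSOM with amino acids is a good medium, so I would not predict collapse with confidence. However, you need complete pairs from 57% of the starting embryos. If each half succeeds 70% of the time, independently, you get about 33 pairs, although shared fates between twins would soften that loss. A shortfall of that size is quite plausible, and controls run alongside would arrive too late to protect your purchase.

I would not commit the full order yet. Buy enough mice to split about 25 parthenotes under exactly the planned conditions, and count pairs in which both twins are usable blastocysts at 72 hours. If about three quarters succeed, proceed as planned. Otherwise, use that yield to resize the experiment or revisit the culture conditions before buying the kits.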